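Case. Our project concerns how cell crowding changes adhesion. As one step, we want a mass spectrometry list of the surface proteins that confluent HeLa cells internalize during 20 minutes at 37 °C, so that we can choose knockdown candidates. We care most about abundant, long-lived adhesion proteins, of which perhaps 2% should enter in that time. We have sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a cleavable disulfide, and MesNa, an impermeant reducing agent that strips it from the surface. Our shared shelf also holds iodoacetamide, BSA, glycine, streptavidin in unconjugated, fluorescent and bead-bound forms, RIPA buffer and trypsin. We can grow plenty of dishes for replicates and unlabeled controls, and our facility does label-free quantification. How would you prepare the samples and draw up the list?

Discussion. The standard approach is to label in the cold, warm, strip with MesNa and capture whatever remains biotinylated. Its weakness here is arithmetic. If 2% enters and stripping is 95% efficient, about 5% remains outside, so warmed samples exceed cold controls by only 1.4-fold, though reported stripping efficiency varies between labs and is sometimes nearly complete. Label-free quantification could easily miss that, and the list would favour fast-cycling receptors over the adhesion proteins of interest.

Unlabeled controls reveal bead binders and naturally biotinylated proteins, but cannot reveal unstripped label. More replicates improve precision without improving the contrast. Longer warming changes the question, and harsher reduction risks damaging cells. Trypsin could remove surface remnants, but some adhesion proteins resist it, and digestion would disrupt the monolayer.

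Unconjugated streptavidin offers an independent way to remove background. Applied to intact cells after stripping, it should cap surviving surface biotin so that beads cannot capture it, while leaving internalized label untouched. Capping nine tenths of the remnant would turn the same comparison into roughly fivefold. That gain is plausible but uncertain, since streptavidin may penetrate poorly beneath cells and into contacts. Its spare sites could also bind internalized label after lysis, so they need filling, which labeling reagent fully quenched with glycine can do.

The plan is therefore to strip and then cap. Dishes are labeled on ice, quenched with glycine, warmed for 20 minutes and chilled again. They are stripped with MesNa, treated with iodoacetamide and incubated with cold streptavidin in BSA. After washing, spare sites are filled with the quenched reagent, and cells are washed thoroughly and lysed in RIPA. Labeled proteins are captured on streptavidin beads, washed stringently and digested with trypsin.

About five independent replicates should each include a matched dish that stays cold but is otherwise treated identically, giving every protein its own measured background. Candidates are surface proteins reproducibly enriched over that control at a 5% false discovery rate, with adhesion proteins ranked by their excess signal. Any that remain abundant in the cold control should be recorded as unresolved, since their uptake could still be hidden.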